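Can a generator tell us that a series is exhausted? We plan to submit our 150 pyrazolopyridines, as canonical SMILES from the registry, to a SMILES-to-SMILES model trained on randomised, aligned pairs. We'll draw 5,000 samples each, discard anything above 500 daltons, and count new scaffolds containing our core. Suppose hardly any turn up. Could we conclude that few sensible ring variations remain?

An empty search says little unless the search went to the right place, and here the way the question is written influences where it goes. A model trained to turn one sequence into a similarly starting one probably learns to postpone its edits, leaving the front of the input underexplored.

Registry strings will often put a peripheral ring at the front. That ring then gets little variation, while outputs with changes to the pyrazolopyridine fail your core filter. Both effects lower the count, so you might abandon a series with plenty left in it.

Give the model core-first strings before interpreting any shortage. Identify the core by substructure match, shuffle with RenumberAtoms, write with canonical=False, and retain one string per compound that gets through the core atoms first. If possible, preload the decoder with the opening core tokens, without locking in a substituent, and sample at temperature 1.2.

The benefit isn't widely tested, so confirm on a subset that core retention and recovery of your known scaffolds go up. Even with core-first inputs, expect each compound to miss most known scaffolds, and report your count as a lower bound.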